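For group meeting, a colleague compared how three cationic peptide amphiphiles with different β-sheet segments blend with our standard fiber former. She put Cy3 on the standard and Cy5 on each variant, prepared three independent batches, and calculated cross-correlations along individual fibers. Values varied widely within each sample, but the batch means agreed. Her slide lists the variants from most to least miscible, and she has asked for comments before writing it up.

The batches show that the preparation is repeatable, but all three share any bias introduced by the labels. Putting Cy5 on the standard and Cy3 on a variant could give a different mean and a different spread. This can happen at just 5 mol% dye, remote from the β-sheet segment, and its direction and size cannot currently be predicted. For now, the slide describes only those labeled samples. I recommend the following work.

The priority is to synthesize the opposite conjugate of each monomer and prepare every pair in both orientations. Combine the monomers in hexafluoroisopropanol, dry them, take them up in dilute acid, and titrate slowly with base to the circular dichroism (CD) plateau near 220 nm. Use that endpoint throughout so that leftover micelles do not distort the measurements.

Then plot per-fiber, zero-shift normalized cross-correlations for each orientation. Do not pool them, as their biases need not be opposite. Withdraw the image ranking if the variants change places or the orientation effect approaches the differences among variants. The pictures would remain useful for spotting large blocks or self-sorted fibers.

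The paper's ranking should come from two dye-free experiments. For the first, vary composition at constant total concentration and subtract xθA + (1 − x)θB from each blend's plateau CD, using the pure signals and the mole fraction x of A. Residuals larger than replicate error point to mixing. Their absence points to segregation only when the pure signals clearly differ.

For the second, dilute equimolar blends and pure polymers 100-fold into D2O and verify that fibers persist. Sample from minutes to days by mass spectrometry, which must resolve the two monomers. Fit each fully deuterated fraction to f(t) = 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), with a as the fast-exchanging share. Converging curves indicate mixing, and persistently different curves indicate segregation.

She should claim an order only where these two experiments agree, and leave it qualitative because neither measures block length.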